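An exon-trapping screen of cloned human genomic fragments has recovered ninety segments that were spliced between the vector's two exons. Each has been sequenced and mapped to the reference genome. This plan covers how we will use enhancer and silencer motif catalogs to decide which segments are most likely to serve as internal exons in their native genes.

The primary measure will be local contrast, (exon coverage − flank coverage) divided by the larger coverage, or zero if neither contains motifs. Coverage means the proportion of bases within any match. Segments will lose three bases per end, and the pooled native flanks will span positions −120 to −21 and +7 to +106.

Enhancers and silencers will be scored separately, with enhancer excess and silencer deficit supporting an exon. Counting within trapped segments alone would discriminate less well, particularly for silencers, since a pseudo-exon can lack them simply because its whole neighborhood does.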